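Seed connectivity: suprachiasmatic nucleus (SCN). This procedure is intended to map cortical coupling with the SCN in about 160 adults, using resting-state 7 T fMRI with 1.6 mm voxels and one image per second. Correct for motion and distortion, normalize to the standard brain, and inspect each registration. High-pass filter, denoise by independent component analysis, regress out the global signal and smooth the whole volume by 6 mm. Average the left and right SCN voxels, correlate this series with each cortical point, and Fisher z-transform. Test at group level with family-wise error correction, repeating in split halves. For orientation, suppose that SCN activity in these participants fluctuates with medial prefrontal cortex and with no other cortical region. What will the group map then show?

Each SCN occupies roughly a cubic millimetre or less, against about 4 mm³ for one voxel, and lies beside the third ventricle, just above the optic chiasm. Because the volume is smoothed by 6 mm before extraction, the seed averages over a few hundred cubic millimetres. The SCN supplies perhaps one percent of that. The remainder is neighbouring hypothalamus, chiasm, vessels and cerebrospinal fluid.

Component denoising and global signal regression reduce pulsation and breathing noise, but even a small residue can exceed the SCN's contribution, and they leave the neural signal of adjacent tissue in place. These contaminants are similar across participants, so they can survive family-wise error correction and replicate in split halves. Extracting the seed from unsmoothed data and comparing it with adjacent tissue and ventricular seeds would help, although partial voluming would remain.

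The group map will therefore mainly show the coupling of the surrounding region, plus residual physiological noise. Medial prefrontal cortex may appear, quite possibly with other areas, but neither its presence nor its absence could be attributed to the SCN.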